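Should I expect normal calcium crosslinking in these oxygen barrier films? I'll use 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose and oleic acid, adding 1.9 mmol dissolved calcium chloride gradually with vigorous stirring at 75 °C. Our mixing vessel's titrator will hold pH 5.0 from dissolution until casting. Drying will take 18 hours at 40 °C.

Lumps are what most people would ask about, and gradual addition to a hot, well-stirred blend takes care of those.

The plan does resemble cases in which a reagent undermines itself by acidifying its target. That requires a pH that is free to fall. In unbuffered pectin, calcium chloride brings it to about 3.5, protonating half the carboxyl groups. This is probably why equimolar propionate or acetate can give better oxygen barriers, although reports are mixed and anyone casting unbuffered should check with both salts.

Your titrator prevents that fall. At pH 5.0, about 97% of pectin's carboxyl groups are ionized, already as many as propionate would give you, so there is little to gain by that route. Expect normal crosslinking, keep the calcium chloride, and measure your films' oxygen permeance in the usual way.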